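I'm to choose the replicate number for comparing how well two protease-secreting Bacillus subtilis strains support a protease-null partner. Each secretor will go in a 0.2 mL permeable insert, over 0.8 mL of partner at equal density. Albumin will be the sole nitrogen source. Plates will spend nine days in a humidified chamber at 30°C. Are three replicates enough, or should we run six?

Evaporation is the obvious worry over nine days, but the humid chamber covers that. I'm more concerned that a few cells must release food for many. Dependants can stall such a population, probably by eating what their suppliers need for growth.

These volumes make the partner 80% of all cells, enough in Bacillus to prevent measurable growth on both sides. Six replicates might just compare two baselines, and I'd call different secretors equivalent.

Other labs' results vary, with some organisms' mixtures catching up or even yielding more, so I'll check before counting replicates. I'll move the secretors to the large well and, within that layout, try 20%, 50% and 80% partner at two albumin concentrations, following each to its plateau. Then I'll choose a condition with clear growth, probably 20%, and use its variation among three independent cultures to size the experiment.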